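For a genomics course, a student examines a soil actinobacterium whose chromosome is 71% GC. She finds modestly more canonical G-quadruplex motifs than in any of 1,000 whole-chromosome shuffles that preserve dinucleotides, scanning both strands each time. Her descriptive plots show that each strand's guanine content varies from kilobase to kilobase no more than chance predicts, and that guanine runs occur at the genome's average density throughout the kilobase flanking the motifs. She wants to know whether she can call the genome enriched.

Chance motifs become disproportionately common as guanine content rises, so the expected count depends on how evenly guanine is spread.

Question 1. When would shuffling a whole chromosome mislead her?

It would mislead if the motifs sat in extended G-rich patches, as they often do in low-GC bacteria. The shuffle would dilute those patches and yield too few motifs. She would then need the expectation from shuffling within 1-kb windows.

Question 2. Does that apply to her chromosome?

It does not. Guanine is evenly distributed at that scale, and the motifs have ordinary flanks, so there are no patches to dilute. Those observations settle the matter more directly than high GC content alone could. Her existing shuffles give a suitable expectation.

Question 3. What should she report?

She should report modest enrichment, with p = (1 + 0)/(1 + 1,000), or about 0.001, alongside the raw counts and log2((observed + 0.5)/(null mean + 0.5)). This conclusion concerns predicted motifs and establishes neither selection nor folding in cells.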